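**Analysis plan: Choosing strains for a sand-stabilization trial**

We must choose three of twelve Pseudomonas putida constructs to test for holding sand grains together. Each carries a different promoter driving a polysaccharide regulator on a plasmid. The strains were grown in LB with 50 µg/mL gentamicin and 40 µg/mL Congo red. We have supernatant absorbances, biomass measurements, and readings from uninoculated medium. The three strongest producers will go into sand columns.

**Existing data.** The shortlist will wait for a repeat screen. Gentamicin can precipitate Congo red, so the current readings may combine binding with precipitation. The uninoculated medium cannot reliably rescue the ranking, since cells may alter precipitation and less dissolved dye remains to separate the strains. The size of this error is unknown. We will check for interference by incubating and spinning sterile dye medium with and without gentamicin.

**Repeat screen.** Only the overnights will contain gentamicin. All constructs and an empty-vector control will be pelleted, resuspended in antibiotic-free LB, and started at OD600 0.05 with 40 µg/mL dye. After static growth, we will disrupt pellicles, centrifuge for five minutes at 14,000 × g, and read supernatants at 490 nm against LB.

**Ranking.** Each sample reading (S), its dye-free culture (B), and cell-free dye medium (C), all lacking gentamicin, will give percent bound as 100 × [1 − (S − B)/C]. We will adjust for biomass where growth differs.

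**Decision.** The top three will advance once endpoint counts on selective and nonselective plates confirm plasmid retention. Substantial or uneven loss will prompt a shorter incubation.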